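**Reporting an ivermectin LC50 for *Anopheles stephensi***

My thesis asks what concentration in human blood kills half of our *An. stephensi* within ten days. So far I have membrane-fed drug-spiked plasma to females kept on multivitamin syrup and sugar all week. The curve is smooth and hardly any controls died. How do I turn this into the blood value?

The usual move is to borrow a conversion factor from another *Anopheles*, but even its direction may be wrong. At matched concentrations, plasma is weaker than blood against *An. dirus* yet stronger against *An. minimus*, despite normal controls. Repeat your curve in fresh whole blood.

When you do, restrict vitamins to the first 48 hours of adulthood, then provide 10% sucrose. This seems to aid survival without most of the LC50 rise that longer supplementation can cause. It is unverified in your species, so compare with siblings raised without vitamins.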